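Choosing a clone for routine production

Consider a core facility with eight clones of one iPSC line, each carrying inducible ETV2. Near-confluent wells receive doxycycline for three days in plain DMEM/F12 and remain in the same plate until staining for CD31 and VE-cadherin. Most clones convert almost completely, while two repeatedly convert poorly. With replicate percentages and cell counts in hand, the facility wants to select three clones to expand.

The informative detail is that ETV2 was induced in plain DMEM/F12. A low score can mislead when the protocol does not suit the factor. ETV2 may convert only about a third of cells in LaSR basal, and SOX17 may produce hardly any VE-cadherin unless the cells are sparsely replated on day 2. Comparisons between factors therefore need several base media, with and without passaging.

Here, every clone carries the same factor and is already in a medium where it works efficiently at high density without replating. The nearly complete conversion of the sister clones confirms that the conditions are suitable. The weak scores can reasonably be attributed to the clones themselves, and a wider survey of conditions is unnecessary.

Selection proceeds in the ordinary way. Average the replicates, inspect each marker, and calculate yield as the positive fraction multiplied by cells harvested, divided by starting cells. Expand the three clones with consistently high purity and yield. Before routine use, check their derivatives for acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.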